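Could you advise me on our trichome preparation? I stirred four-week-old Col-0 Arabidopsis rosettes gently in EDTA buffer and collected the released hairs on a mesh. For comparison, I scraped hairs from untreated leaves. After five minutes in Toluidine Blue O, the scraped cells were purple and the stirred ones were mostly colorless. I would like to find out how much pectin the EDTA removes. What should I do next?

Color develops only where dye reaches acidic wall polymers. Scraping or vortexing probably damages the wall and speeds entry, although that explanation is unproven. Stirred trichomes usually remain pale at five minutes yet turn pinkish purple by an hour, so your slides do not establish any extraction.

Begin by extending the stain. Wash both preparations into PBS, take 20 µL of each with a cut tip and add 20 µL of 0.02% (w/v) aqueous Toluidine Blue O. Leave them in the dark for at least an hour, mount in buffer and count purple, faint and clear cells under bright field.

Run parallel tubes for 5, 30, 60 and 120 minutes, and compare the preparations at a single time when neither is still gaining positives. Include a vortexed aliquot to verify the dye.

Also try Ruthenium Red on the stirred cells. If they redden, pectin is present. Suspect depletion only if both this and the prolonged stain are weak. Confirming or quantifying a loss requires chemical analysis, since even well-stained walls may have lost some pectin.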